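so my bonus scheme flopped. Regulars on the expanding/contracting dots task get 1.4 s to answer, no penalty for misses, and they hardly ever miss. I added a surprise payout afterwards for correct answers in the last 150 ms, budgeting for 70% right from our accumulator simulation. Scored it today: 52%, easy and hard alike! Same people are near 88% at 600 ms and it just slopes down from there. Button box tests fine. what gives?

Your regulars have probably learned to beat the clock by accepting less evidence as time runs out, which people can do even without a miss penalty. By the last 150 ms they need almost none, so easy and hard trials are both close to coin flips. Your simulation probably keeps its threshold fixed, and a surprise bonus couldn't have changed their strategy.

People don't do this in every task, so test it. Refit with bounds that can collapse to zero near the deadline, and check that it reproduces both the slope and the rare misses better than fixed bounds. If it doesn't, try adding timed blind guesses.

For now, budget on about 50% for that window. Next time, announce a bonus for correct answers at any speed, since rewarding late ones invites stalling. If you need accurate late answers, make errors cost more than misses.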